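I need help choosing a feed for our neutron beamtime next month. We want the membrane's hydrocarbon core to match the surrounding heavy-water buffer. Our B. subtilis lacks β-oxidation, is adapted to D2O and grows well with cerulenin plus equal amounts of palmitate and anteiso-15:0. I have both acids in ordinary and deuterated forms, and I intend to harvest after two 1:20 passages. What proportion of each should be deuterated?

That proportion depends on which chains the membrane really contains, so begin with a pilot culture. Two passages leave 0.25% native chains only if synthesis stops at once and entirely. Any extra native material could spoil your match.

Allow five to eight passages for clearance and adaptation, treating this as a rough guide with little evidence behind it. Use fresh, titrated cerulenin, and carry a parallel flask without fatty acids each time. It should not grow, although that alone cannot rule out some synthesis.

Examine methyl esters by GC/MS after every passage. Follow the iso-branched chains, anteiso-17:0 and the partly deuterated chains made by the cells. Continue until they are below what your contrast can tolerate, and recheck the inhibitor if they stall.

Then calculate the core's scattering length density as Σ(x·b)/Σ(x·V), where x is each chain's measured mole fraction, b its scattering length and V its volume. Do not substitute the feed ratio, because cells set their own. Adjust the deuterated proportions until the result equals your buffer's value, and measure the beamtime harvest again.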